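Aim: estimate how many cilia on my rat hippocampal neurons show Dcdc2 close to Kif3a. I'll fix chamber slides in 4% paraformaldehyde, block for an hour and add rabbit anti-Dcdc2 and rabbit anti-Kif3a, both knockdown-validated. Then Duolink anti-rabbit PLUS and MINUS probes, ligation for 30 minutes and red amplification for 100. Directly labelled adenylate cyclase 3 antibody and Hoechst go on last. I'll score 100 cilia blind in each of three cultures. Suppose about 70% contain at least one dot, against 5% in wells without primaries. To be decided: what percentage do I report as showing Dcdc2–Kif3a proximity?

Both primaries are rabbit, so the anti-rabbit probes cannot tell them apart. PLUS and MINUS can bind the same primary molecule, or neighbouring antibodies on one protein, and be close enough for ligation. Either Dcdc2 or Kif3a alone will therefore generate dots. Since Kif3a is a ciliary motor subunit, 70% positive cilia could easily occur with no Dcdc2 nearby.

The 5% without primaries shows that the probes rarely stick and amplify by themselves, but it misses this much larger source of signal, so subtracting it to get 65% does not help. Knockdown validation and blind scoring cannot identify which antibodies produced a dot either.

I can't report any percentage for Dcdc2–Kif3a proximity from this design. I'll use validated primaries from different species with matching PLUS and MINUS probes, or conjugate the two rabbit antibodies directly to PLUS and MINUS oligonucleotides. I'll then repeat the scoring with each primary alone and a knockdown of one partner as controls.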